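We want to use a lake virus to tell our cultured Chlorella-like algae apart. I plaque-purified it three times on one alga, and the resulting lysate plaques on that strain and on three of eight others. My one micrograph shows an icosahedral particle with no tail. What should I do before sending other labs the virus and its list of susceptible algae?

First establish that the list describes one virus. Phage stocks can remain mixed after three plaque purifications, and the same precaution makes sense for algal viruses, though I cannot give you a failure rate. A mixture would attack the hosts of both members, and its typing pattern could change when someone regrew it.

Give priority to sequencing the tested lysate. Assemble without a reference and review all well-covered contigs, using the reads to distinguish separate genomes from fragments or assembly errors. Mixed bases may betray close relatives merged into one assembly.

Then measure many intact capsids and look for distinct size groups, since one picture says little about the population. Similar capsids can still hold different genomes. Tape measure gene lengths help pair genomes with tailed particles, but cannot help with tailless ones.

Identify plaques from each susceptible alga with PCR specific to each genome, including uninfected lawn controls. If there are two viruses, try separating them on different algae, then verify and retype before shipping.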